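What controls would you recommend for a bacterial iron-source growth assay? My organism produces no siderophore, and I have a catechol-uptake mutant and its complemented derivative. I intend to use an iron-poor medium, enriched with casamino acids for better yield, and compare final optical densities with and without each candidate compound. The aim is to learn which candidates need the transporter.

The control that most needs checking is the one without a candidate. Casamino acids may bring their own catechol-like iron carriers, letting the parent grow while the mutant fails and concealing a candidate's benefit. Evidence is limited to staphylococci, so check your own system.

1. Leave the hydrolysate out if possible. If growth is inadequate even with iron, use the minimum of purified amino acids that gives good yield and covers auxotrophies.
2. Test any supplement using washed parent and mutant cells without candidates. Cross its presence or absence with the presence or absence of about 20 µM FeCl₃.
3. Suspect a carrier when the supplement gives the parent a lead that iron erases, and confirm with your complemented strain. A lasting lead suggests a different defect.
4. Begin screening once parent and mutant both struggle unaided, both grow with iron, and only the parent responds to a known catechol.
5. Score blank-corrected OD with each candidate minus OD without it. Transporter-dependent gains diminish in the mutant and reappear with complementation.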